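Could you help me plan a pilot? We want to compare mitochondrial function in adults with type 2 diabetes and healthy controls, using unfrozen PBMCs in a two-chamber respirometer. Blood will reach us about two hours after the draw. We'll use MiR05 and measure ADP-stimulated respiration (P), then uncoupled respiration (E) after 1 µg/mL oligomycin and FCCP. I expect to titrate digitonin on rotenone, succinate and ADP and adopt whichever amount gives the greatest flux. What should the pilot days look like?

Spend most of them comparing digitonin doses in complete runs. Your titration will climb and then decline, and the evidence, though limited, indicates that the amount giving the greatest flux is excessive for PBMCs. An excess pushes E under P, which you can't see in a titration that never measures E.

1. Draw healthy blood and give it the same two-hour delay as your study samples, then isolate and run promptly. P falls if isolation waits a day at room temperature.
2. Load 5 million cells/mL. At 1 million/mL, most per-cell rates read low.
3. Titrate to find the region worth testing. Do it without ADP too. That response isn't biphasic and peaks at a lower dose, which also needs testing.
4. Split one preparation between the chambers, with your candidate dose in one and less in the other. Start within 3–6 µg per million cells. Don't simply default to 6, where you should expect E to be over 20% below P in about a third of samples.
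5. Add digitonin alongside pyruvate and malate, and allow about 15 minutes. Add ADP, glutamate and succinate, and read P. Add oligomycin, titrate FCCP, and read E.
6. Flag E/P or P/E below 0.8. Compare absolute rates between chambers as well, because a heavy overdose depresses both and can leave a respectable ratio.
7. Reduce digitonin if doing so brings back E or both rates. Try more if P is well under E. If E is well under P whatever the dose, first cut oligomycin to at most 50 nM and check for FCCP overshoot, since either reagent could depress E. Recheck the digitonin dose if you change oligomycin.

During the study, retest flagged samples at neighboring doses. Equal P and E is only a working assumption for healthy cells, and a participant's gap could be real. Go forward with the dose that brings P and E nearest together while both stay high.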